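In the legume Medicago truncatula, the partial-function signaling mutant nsp2-3 starts forming root nodules late with the bacterium Sinorhizobium meliloti 1021, but shows no visible early lag with S. medicae WSM419. Using one strain to decide which stage the mutation impairs would therefore give an answer that depends on the strain chosen. Wild-type timing gives no warning, because the wild-type line A17 reaches the same stages with both at days 4, 10 and 18 after inoculation.

With 1021, the mutant has no visible primordia (nodule precursors) at day 4 and only primordia at day 10, when wild type has young nodules. Undeveloped nodules appear by day 18, so nodule formation is delayed, not blocked. WSM419 removes the early lag, but the mutant's infection threads, the tubes that carry bacteria inward, are often abnormal. Its day-18 nodules are also short and mostly white, rather than the pink of nitrogen-fixing nodules.

Strain 1021 is a poorer partner for A17, and the lag may arise because this mismatch affects early signaling. Alternatively, an unrelated trait of WSM419 may mask a real early defect. Either way, compare strains before assigning a stage, although this doubles the plants needed.

1. Inoculate five-day-old mutant and wild-type seedlings with each strain separately at an optical density (OD600) of 0.1. In the A17 background, use 1021 and WSM419. Elsewhere, use your usual strain and a second effective one. If none is known, first try the candidate giving the highest wild-type shoot dry weight under low nitrogen.

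2. Examine roots under a microscope at days 4 and 10. Record the stage reached and count primordia and nodules, comparing mutant with wild type within each strain.

3. If that gap changes with strain, report both results as strain-dependent. If it does not, report the early phenotype for those two strains. In either case, follow plants to day 18 or beyond to distinguish a delay from a block and catch later defects.

For a fuller picture, a workable recipe with WSM419 is to score infection at day 3 using stainable, GUS-marked bacteria, section pink nodules at four weeks and weigh dried shoots at eight weeks. Include a complete loss-of-function mutant for comparison. Attributing any defect to the mutation itself requires complementation, cosegregation or a second allele.

Either 1021 or WSM419 suffices for staging wild-type A17 at days 4, 10 and 18. One strain also suffices when your question concerns only that pairing. Whether the effect extends to other weak alleles, knockdowns or other legumes isn't established, so run the two-strain check before assigning them a stage.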